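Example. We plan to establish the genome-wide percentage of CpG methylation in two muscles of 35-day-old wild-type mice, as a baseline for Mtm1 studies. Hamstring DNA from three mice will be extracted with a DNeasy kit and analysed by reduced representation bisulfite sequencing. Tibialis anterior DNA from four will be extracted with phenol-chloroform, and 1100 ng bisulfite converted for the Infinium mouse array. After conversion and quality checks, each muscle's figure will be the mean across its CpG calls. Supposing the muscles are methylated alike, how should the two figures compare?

I'll follow the DNA and ask whether anything besides biology could separate these figures. Proteinase K, chaotropic salts, silica and ethanol leave methyl groups intact, as do phenol and chloroform. The column may yield shorter fragments, and residual phenol can inflate absorbance readings or inhibit enzymes, but neither should appreciably shift methylation in clean DNA. Losses to tubes are negligible at 1100 ng.

Bisulfite fragments DNA as well as converting it, and reads hydroxymethylcytosine as methylated, but it does so in both workflows. After conversion checks, leftover unconverted cytosine should contribute roughly a percentage point or less. PCR can favour some templates, and array background and dye effects pull values inward from zero and one. I would allow roughly several points for these measurement effects.

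The step that does much more is the RRBS digest with size selection. MspI cuts at CCGG, so keeping short fragments concentrates CpG islands and promoters, which are mostly unmethylated. Much of the heavily methylated, CpG-poor genome is discarded. The array selects too, through its roughly 285,000 probes, but these include a larger share of gene-body, enhancer and intergenic sites. Since islands are often below 10% methylated and much of the remainder is around 80%, a 25-point difference in island share would move the mean by nearly 20 points. Selection on that scale is quite likely here.

I therefore expect the hamstring RRBS figure to be clearly lower even if the muscles are methylated alike. As rough estimates, it might be 25–40%, against 45–60% for the tibialis array, with both below a true genome-wide value of around 70–80%. Neither is the baseline wanted, and muscle is completely confounded with method. I would extract both muscles the same way and use low-coverage whole-genome bisulfite or enzymatic methyl sequencing. With the planned data, I would compare only CpGs well covered by both platforms, without calling that mean genome-wide.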